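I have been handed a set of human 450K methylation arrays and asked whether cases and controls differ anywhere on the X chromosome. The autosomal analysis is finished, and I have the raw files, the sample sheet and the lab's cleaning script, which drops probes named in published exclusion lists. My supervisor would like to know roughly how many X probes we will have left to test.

I could scale down the array-wide exclusion rate, but polymorphic-probe lists cover the sex chromosomes unevenly. The Chen 2013 list flags nothing on X or Y, although its cross-reactive companion covers both. I might predict over a thousand losses and actually remove none, keeping probes affected by variants.

So I will join each list to the manifest and count unique probes by chromosome. Zero on X means missing coverage. I need a recent annotation that demonstrably includes X, and should expect roughly 150–180 X removals at minor allele frequencies above 1%.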